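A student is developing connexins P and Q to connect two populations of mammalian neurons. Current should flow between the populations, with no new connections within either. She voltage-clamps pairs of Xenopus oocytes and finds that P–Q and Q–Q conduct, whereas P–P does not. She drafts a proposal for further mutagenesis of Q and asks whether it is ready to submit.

**Question 1. Do her recordings justify changing Q?**

They do not yet justify it. Self-coupling seen in oocytes may be undetectable in mammalian cells, so she risks abandoning a working protein. Only one variant supports this caution, and Q could still prove leaky.

**Question 2. What should she measure first?**

She should co-culture HEK293FT cells carrying differently coloured connexin fusions, testing each variant against itself, its partner, Cx36 and Cx43. With doublets excluded, she compares 100 × dual-labelled cells / transfected cells against known incompatible pairs. She also checks membrane localization, then dual-patches Cx43/Cx45 knockout cells, using untransfected knockout pairs as background.

**Question 3. If the two hosts disagree, which decides?**

The mammalian cells decide, because they better resemble the intended host. She should advance the pair if P–Q couples and the unwanted pairings stay at background, measured precisely enough to exclude consequential leakage. Animal controls with each variant on both sides then follow. Mutagenesis is warranted if unwanted coupling remains in mammalian cells.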